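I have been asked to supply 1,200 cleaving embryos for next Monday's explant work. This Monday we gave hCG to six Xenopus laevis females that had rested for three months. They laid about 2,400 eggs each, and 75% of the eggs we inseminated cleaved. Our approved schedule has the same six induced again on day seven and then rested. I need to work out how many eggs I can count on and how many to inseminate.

I should inseminate about 2,500 eggs, planning on roughly two-thirds of this week's cleavage proportion. The calculation is 1,200 / (0.65 × 0.75). Reusing 75% would suggest only 1,600 eggs and could leave me short. I can still expect about 2,400 eggs per female, because the ovary holds oocytes at every stage and one ovulation does not noticeably limit the next. Any loss is more likely to be in fertilisability. That drop is less certain than the steady yield, so I will score cleavage early and fertilise more if necessary.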